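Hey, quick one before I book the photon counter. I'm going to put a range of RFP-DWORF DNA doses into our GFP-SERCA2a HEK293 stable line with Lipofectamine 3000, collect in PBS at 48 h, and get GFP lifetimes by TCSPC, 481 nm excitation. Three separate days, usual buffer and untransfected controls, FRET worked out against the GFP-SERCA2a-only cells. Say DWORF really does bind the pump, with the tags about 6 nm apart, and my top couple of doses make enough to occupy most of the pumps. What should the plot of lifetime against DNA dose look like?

You should get a falling curve that levels off. It will start at the GFP-only lifetime, roughly 2.5 ns, drop through the low and middle doses, and flatten over your top couple, probably at roughly 1.8 to 2.1 ns for the amplitude-weighted mean.

The Förster distance for GFP with a typical RFP is roughly 5 to 5.5 nm, so a 6 nm separation gives about 25 to 35% transfer. That puts a bound pump at around 1.6 to 1.9 ns. Each decay is a mixture of bound and free pumps, and more DNA raises the bound share until there are few left to fill. The plateau will sit a little above the fully bound value because some pumps stay free and some RFP never matures.

Could transfection or binding itself shift GFP's lifetime? To change this picture, it would have to do so by several tenths of a nanosecond. GFP's chromophore is sheltered inside its barrel, DWORF binds in the membrane away from the tag, and every sample is read in the same PBS two days after lipofection. I'd expect a few hundredths of a nanosecond at most, far below your FRET signal. Lifetime is also largely independent of how much GFP each cell makes.

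A drop of about half a nanosecond is easy to resolve by TCSPC across three days, so go ahead and book it.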